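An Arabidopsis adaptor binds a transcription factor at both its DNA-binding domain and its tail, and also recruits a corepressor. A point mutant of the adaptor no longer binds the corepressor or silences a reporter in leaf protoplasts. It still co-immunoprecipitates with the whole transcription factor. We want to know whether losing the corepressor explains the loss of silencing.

Compare wild-type and mutant adaptor against transcription factors lacking one binding region at a time. The reason follows from how a band forms. Call the contacts A and B. If either suffices, a band means "A or B holds", which stays true after A breaks. Deleting region B reduces the statement to "A holds", and deleting region A likewise tests B. Provided wild type binds both deletions, a missing mutant band exposes a lost contact. Credit the corepressor only if both contacts survive. Otherwise, silencing may need the corepressor, the lost contact, or both.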